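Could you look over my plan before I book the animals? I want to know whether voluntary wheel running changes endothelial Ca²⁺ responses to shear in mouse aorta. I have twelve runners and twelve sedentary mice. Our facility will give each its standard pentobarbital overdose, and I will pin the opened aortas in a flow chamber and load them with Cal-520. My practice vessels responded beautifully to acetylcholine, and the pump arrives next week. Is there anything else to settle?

Settle the euthanasia first. In rat carotids, Pentoject can nearly erase flow responses despite washing, although Euthatal, another pentobarbital product, spares them. Acetylcholine still works, so your practice vessels cannot reassure you. Treating both groups alike could just silence both. This rests on one laboratory's work and is not established in mouse aorta, but the precaution is cheap.

I would switch to rising CO₂ at your approved fill rate, with an approved confirmation of death. If the injection must stay, compare that exact product with CO₂ in a few mice outside your cohort, using flow as the readout. Log all drugs, including the pentobarbital's brand, manufacturer, batch and excipients, and recheck if the product changes.

Pilot in fresh saline with 5 mM glucose and 2 mM pyruvate, starting from the rat setting of 2–2.5 dyn/cm². Shear equals 6ηQ/(wh²), using viscosity in poise, flow in cm³/s, and channel width and fluid gap in cm. Score agonist-free flow and 100 nM acetylcholine separately. If only flow fails, investigate the pump and the drug before interpreting any exercise effect.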